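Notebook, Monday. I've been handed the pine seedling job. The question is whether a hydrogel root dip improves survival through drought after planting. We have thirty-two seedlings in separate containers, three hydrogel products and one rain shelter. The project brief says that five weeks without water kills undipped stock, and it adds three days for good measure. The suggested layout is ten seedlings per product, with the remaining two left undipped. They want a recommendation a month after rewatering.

If I run this as written, I could end up recommending a gel that does nothing. Suppose half the pines can get through on their own. Each product would seem to save about five, and one time in four both controls would die and complete the illusion.

So what is behind the five weeks? I'll ask how many undipped seedlings were tested in conditions like ours. If all n died, my one-sided 95% upper limit for survival is 1 − 0.05^(1/n). One seedling leaves it at 95%, and even ten leave it at 26%. Different soil adds more doubt, and three extra days don't remove it. If nobody knows n, I have no verified baseline.

I can't say how often such claims fail. A long, recent record of undipped pines consistently dying in our shelter would justify fewer controls, but I haven't been given one. That means I must design for controls that live.

For 80% power at two-sided 5% significance, I need around 16p(1 − p)/d² + 2/d per group, p being the midpoint of the two survival rates and d their separation. If the gel gives 90% survival, that means fourteen each against a 30% baseline and twenty-six each against 50%.

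Three products are therefore too many. I'll take the most promising and randomize sixteen seedlings to dipping and sixteen to none, intermingled under the shelter. That clears the bare minimum of six each, though I must warn everyone that we could miss a moderate benefit.

My recommendation will rest on Fisher's exact test between those groups, with the raw counts shown. If it can't separate them, I'll write that we can't tell. I'll lean on the old baseline only if the conclusion holds at its upper limit.

Before starting, I'll also fix the injury measures for both groups as dead root fraction and browning under the bark. Green needles won't prove that a tree is sound or that the gel helped it.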